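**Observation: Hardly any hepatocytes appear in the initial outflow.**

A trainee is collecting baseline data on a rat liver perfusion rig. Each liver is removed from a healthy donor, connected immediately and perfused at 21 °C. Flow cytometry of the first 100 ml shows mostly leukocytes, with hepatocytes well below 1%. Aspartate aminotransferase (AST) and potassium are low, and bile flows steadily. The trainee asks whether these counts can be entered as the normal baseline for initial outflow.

Yes, they can. A scarcity of hepatocytes in early outflow is misleading after prolonged cold storage, because severely injured livers release their intact hepatocytes later. Those organs can initially look better than moderately injured ones and need grading from the accumulated recirculated perfusate. These livers went straight from donor to rig, so they have no storage injury to conceal. Fresh livers normally shed mainly leukocytes and very few hepatocytes, both early and late.

Complete the baseline in the ordinary way.

1. Collect the same initial 100 ml from every liver under the same pressure limits, and mix it so that settled cells are included.
2. Concentrate the cells at 200 g and stain them within an hour of collection. Use a nuclear stain and antibodies against the hepatocyte marker ASGR1, the leukocyte marker CD45 and the endothelial marker SE1, with your usual staining controls.
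3. Gate on whole nucleated cells, leaving out debris. Count events that are positive for ASGR1 and negative for both CD45 and SE1 as presumed hepatocytes.
4. Divide that count by the count of all nucleated cells, and multiply by 100. A small fraction of one percent is an ordinary value for a fresh organ.
5. Record the absolute counts beside the percentage, together with the AST, potassium and bile measurements. In this case, those measurements agree with the cell counts.
6. Enter the group mean and spread as the baseline, stating the fraction collected and the perfusion temperature. Treat it as a description of fresh livers on this rig, since it does not establish a viability threshold.

There is no fault to correct, and the trainee's question needs no later sample. The low counts can be accepted as they stand.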